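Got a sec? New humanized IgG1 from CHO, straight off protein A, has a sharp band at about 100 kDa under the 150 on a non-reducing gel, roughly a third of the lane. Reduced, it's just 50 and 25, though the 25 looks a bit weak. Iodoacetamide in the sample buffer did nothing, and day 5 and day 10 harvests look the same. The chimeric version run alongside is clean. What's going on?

Most likely it's heavy chain dimer lacking both light chains, which fits the size and the weak 25 kDa band, and would still bind protein A. The chaperone BiP normally holds CH1 in the cell until light chain arrives, but some humanized heavy chains pair with themselves and are secreted as stable dimers, even with light chain present. The clean chimera points to such a VH, or to a humanized light chain that expresses, folds or pairs poorly. Your iodoacetamide and harvest comparisons argue against a gel artifact or progressive degradation.

I'd work through it in this order:

1. Confirm what the band is. On a non-reducing blot, heavy chain dimer will stain for Fc but not light chain. Deglycosylated intact mass will settle its identity. Also run analytical SEC, since light chains that are present but not disulfide linked would give a normal IgG peak, with free light chain near 25 kDa on the non-reducing gel.

2. Check light chain supply. Sequence both plasmids, looking at the light chain signal peptide and terminal cysteine, and confirm that CH1 is intact. Then try heavy to light plasmid ratios of 1:1, 1:2, 1:3 and 1:5 at constant total DNA. If the band disappears, supply was limiting or the extra light chain has outcompeted self-pairing.

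3. Swap chains in the same experiment. Pair humanized heavy with chimeric light, and chimeric heavy with humanized light, alongside both parents and each heavy chain alone. A few mL each, harvested on day 5 and captured on protein A beads, should show which chain carries the problem. Abundant dimer from the humanized heavy chain alone shows that it escapes by itself. If both hybrids are clean, suspect the humanized interface.

4. Repair the responsible domain if extra light chain doesn't help. Compare it with the parent at the VH/VL interface and at buried positions supporting the CDRs, then test a few back mutations. For a self-pairing VH, substitutions in CDR2 or CDR3 can weaken the dimer interface, though the right positions may vary by antibody. Regrafting onto another germline framework is the fallback. Recheck affinity and intact mass either way.

If you need material now, use a light chain affinity resin such as KappaSelect for a kappa antibody, which should let heavy chain dimer flow through. Cation exchange is another option, whereas preparative SEC separates 100 from 150 kDa poorly. Hold off comparing potency with the chimera until it's cleaned up, because the dimer is unlikely to bind antigen and A280 will overstate your active antibody.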